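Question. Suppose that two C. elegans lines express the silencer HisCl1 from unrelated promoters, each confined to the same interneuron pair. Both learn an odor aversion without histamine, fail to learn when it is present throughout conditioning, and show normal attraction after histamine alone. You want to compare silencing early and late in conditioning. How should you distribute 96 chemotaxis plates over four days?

Model answer. Lingering histamine might be thought to spoil chemotaxis, but attraction is normal after histamine alone.

Disabling one cell type and scoring only behavior can conceal its role when another pathway maintains performance. That probably explains why AIA-restricted lines retain butanone learning, so that one needs a broad line followed by HisCl1 knockdown in AIA. Such concealment requires learning to survive the narrow block. Here two independent specific drivers each abolish it, so nothing is adequately replacing these cells, and the existing lines will serve.

Use two lines, four histamine schedules (none, early, late and throughout) and two treatments (odor and buffer), giving sixteen groups of six plates. Run one line's eight groups in triplicate each day, alternating lines. Wash, assay on histamine-free plates, and test the odor-by-schedule interaction within each line, with day as a block.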